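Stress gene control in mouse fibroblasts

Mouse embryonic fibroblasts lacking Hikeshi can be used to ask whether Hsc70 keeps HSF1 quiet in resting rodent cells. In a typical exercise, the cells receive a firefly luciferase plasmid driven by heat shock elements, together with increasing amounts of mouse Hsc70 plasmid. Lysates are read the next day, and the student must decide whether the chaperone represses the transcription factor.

Extra Hsc70 cannot be counted on to reach HSF1 here, because Hikeshi is its carrier into the nucleus. It collects in the cytoplasm with firefly luciferase, one of its clients. Since light is roughly proportional to synthesis rate multiplied by active enzyme lifetime, adding a repressor can brighten the sample.

The essential change is to fuse Hsc70 to a classical nuclear localization signal, which lets it enter through importin-α/β. Titrate this construct beside untargeted and export-tagged versions, image all three, and restore Hikeshi in separate wells.

At each dose, divide the reporter reading by that of the same luciferase expressed constitutively in parallel wells. Also treat constitutive wells with 25 μg/ml cycloheximide for two hours, and calculate retention as treated light divided by untreated light. Finally, measure well-expressed HSF1 targets by qPCR.

Conclude repression when light and transcripts both fall. More light with higher retention and steady transcripts suggests enzyme stabilization. Evidence for the rise comes from one human knockout cell type, and its mechanism is unproven, so let these controls establish what happens in mouse cells.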